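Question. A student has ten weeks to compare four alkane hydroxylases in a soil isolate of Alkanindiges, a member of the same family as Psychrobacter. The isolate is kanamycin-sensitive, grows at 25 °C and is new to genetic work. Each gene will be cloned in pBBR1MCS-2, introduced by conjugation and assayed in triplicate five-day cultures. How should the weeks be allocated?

Model answer. Every stage rests on one general-purpose tool working in an organism where it hasn't been tried. Transfer only puts DNA inside a cell. Inheritance takes a working partnership between the plasmid's replication system and the host's enzymes, and success in other species can't guarantee that.

All four constructs share a backbone, so they could all fail together. A timetable that begins with cloning would reveal this around halfway through, and the student might spend the remainder optimising a mating that could never succeed.

Psychrobacter gives grounds for caution. There, pBBR1MCS-2 can fail, probably for lack of replication, and a native replication module can make it usable. Findings differ between laboratories, and at least one strain accepts the plain vector, so the sensible default in that genus is a native-replicon shuttle, tested empty. For Alkanindiges this is only a suspicion, and a Psychrobacter replicon might not work either.

Weeks one to three should settle it. Mate empty pBBR1MCS-2 into the isolate, beside a shuttle with a replicon from the closest available relative, and include a permissive recipient to verify transfer. Recover intact plasmid and measure retention after five unselected days. Keep week four for trying other replicons. Clone and transfer in weeks five to seven, only into a validated backbone, and assay in the last three.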